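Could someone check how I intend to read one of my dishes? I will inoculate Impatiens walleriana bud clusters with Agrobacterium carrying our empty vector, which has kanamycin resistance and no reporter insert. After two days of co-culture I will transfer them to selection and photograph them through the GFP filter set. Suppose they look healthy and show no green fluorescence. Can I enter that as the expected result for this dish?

Yes, you can. A dark dish is misleading when these clusters have been given a GFP construct for just one or two days, because that produces no expression, whereas six or seven days produces it in roughly 30% of explants. In that situation you would co-cultivate for six days before judging the method.

Your bacteria, however, carry an empty vector. With no GFP gene to deliver, they will give no GFP signal however long they stay with the tissue. Save the photographs and record the dish as a negative control that behaved as expected.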